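When are you entitled to say that something doesn't respond? Take PIEZO1, a membrane channel that senses force. Apply the drug Yoda1 to a particular mutant at rest, and you see no calcium signal. Stretch the membrane, and the same drug markedly prolongs the current, possibly because force exposes another binding site.

Or take a class of T cells in the mouse gut. The usual laboratory trigger draws hardly any interferon-γ from them, until you supply the immune cue IL-23 beforehand. Each looks unresponsive because we have left out the circumstance in which it responds. Now try this one.

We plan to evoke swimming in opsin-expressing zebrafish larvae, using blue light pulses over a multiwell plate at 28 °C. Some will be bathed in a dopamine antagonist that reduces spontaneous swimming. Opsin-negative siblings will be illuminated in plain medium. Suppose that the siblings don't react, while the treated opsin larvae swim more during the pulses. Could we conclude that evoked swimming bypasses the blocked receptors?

Look at where our "doesn't respond" comes from: untreated animals only. Those siblings are the resting channel, or the unprimed cells. The antagonist could be the missing circumstance that makes a visible flash matter. If so, we would credit the opsin with swimming that it never caused, and wrongly dismiss the receptors.

For fish, that is a suspicion. In mice, the dopamine antagonist raclopride can make opsin-free animals move during light that had no such effect without it, perhaps by leaving them drowsy and open to rousing. So our conclusion has to wait for treated siblings. Put both genotypes in both drug and vehicle, under identical off, on, off illumination. Take light-on minus baseline distance per minute. If the suspicion is right, the siblings' response should grow under the drug. Either way, we may say that evoked swimming survives only if treated opsin larvae reliably outgain treated siblings.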